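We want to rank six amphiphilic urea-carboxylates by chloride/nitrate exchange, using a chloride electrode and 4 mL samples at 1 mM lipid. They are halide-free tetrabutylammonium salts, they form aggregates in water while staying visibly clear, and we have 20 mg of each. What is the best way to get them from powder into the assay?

The usual fear is that a salt will bring its own chloride to the electrode, but yours are halide-free. I would think more about their tendency to cluster. A clear solution can hold anything from single molecules to large assemblies, so knowing how much you added doesn't tell you what the membrane received. Your ranking might thus depend on the stock solvent. In this family, plain-water stocks can give no significant efflux where DMSO stocks give a modest one, which would put a real transporter at the bottom of your list.

Findings vary between groups, and some members keep their potency from 95:5 water/ethanol in a pH-gradient assay. Why the outcomes differ is unknown.

Start by dissolving all six at 5 mM in neat DMSO. Pipette 80 µL straight into the stirred sample for 10 mol%, and try larger volumes, each with its solvent blank. Then repeat two salts from water and from 95:5 water/ethanol, keeping dose and vesicle batch fixed. Accept an aqueous negative as inactivity only after a DMSO retest, and publish the ranking with its stock solvent and concentration.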